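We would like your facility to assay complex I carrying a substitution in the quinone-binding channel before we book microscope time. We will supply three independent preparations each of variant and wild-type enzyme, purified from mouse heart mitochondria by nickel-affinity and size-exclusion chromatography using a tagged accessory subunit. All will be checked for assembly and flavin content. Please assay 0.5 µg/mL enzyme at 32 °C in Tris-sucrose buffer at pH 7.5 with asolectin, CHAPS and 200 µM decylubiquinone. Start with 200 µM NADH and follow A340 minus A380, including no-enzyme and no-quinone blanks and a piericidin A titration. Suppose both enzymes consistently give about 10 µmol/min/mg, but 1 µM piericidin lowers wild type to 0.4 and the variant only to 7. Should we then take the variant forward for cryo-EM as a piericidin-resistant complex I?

Complex I can pass electrons to quinones at its flavin as well as in the channel, and piericidin does not block the flavin route. A rate that survives the inhibitor therefore needs some care. Your wild type gives us the scale of that route, though: at most 0.4 µmol/min/mg under these conditions, including any direct reaction with oxygen. To explain a residual rate of 7, the variant would need to accelerate it more than seventeenfold, at a site far from the substitution. If assembly and flavin content are normal, that is hard to credit, and the no-quinone blank will expose any rise in oxygen reduction.

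A contaminating dehydrogenase is similarly unlikely. Mouse mitochondria lack the alternative NADH dehydrogenases found in yeast and many bacteria, and your material will have passed through affinity and size-exclusion steps. A stray enzyme would have to dominate all three variant preparations while being almost absent from all three wild-type ones.

Could there simply be too little inhibitor? At roughly a megadalton, 0.5 µg/mL complex I is about 0.5 nM, so piericidin is in two-thousandfold excess. Some will partition into asolectin and CHAPS, but both enzymes see the same mixture, and the 96% inhibition of wild type shows that plenty remains available. The signal is also comfortable. You would consume about 5 µM NADH per minute, enough for a clean initial slope without depleting either substrate.

The variant's 30% loss of activity could be the beginning of a shifted inhibition curve or the response of a small sensitive population. The titration you have already requested should help distinguish these, and most of the activity is resistant either way. These rates will not tell you whether piericidin binds more weakly or binds without blocking turnover, but that is a reasonable question to bring to the structural work.

So yes, with those results I would be confident in calling the variant piericidin-resistant in this assay. We can run the measurements as written, and you should then book the microscope.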